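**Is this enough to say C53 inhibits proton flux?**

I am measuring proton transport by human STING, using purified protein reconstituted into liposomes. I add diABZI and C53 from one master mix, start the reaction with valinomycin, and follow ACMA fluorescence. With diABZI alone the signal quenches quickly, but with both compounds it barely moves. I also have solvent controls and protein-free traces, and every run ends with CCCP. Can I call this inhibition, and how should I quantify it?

**Best answer**

Yes, provided your controls behave, and you can keep the master mix.

Adding these compounds together is a concern in intact cells. There, C53 can trap STING in puncta before the Golgi, where it still activates TBK1. Losing LC3 lipidation while keeping phosphorylation then fails to distinguish a blocked channel from blocked transport. Cell experiments call for adding C53 after Golgi arrival but before lipidation, with imaging to verify trafficking. Labs disagree about the trapping, so check it in your own line if you move into cells.

Your protein is purified and already sits in the membrane being measured. It has no journey for C53 to interrupt, so the ordinary analysis applies.

1. Confirm that the compared wells share a liposome preparation, buffers and final solvent concentration, since each can affect leakage.
2. Normalize each trace as (F − Fend) / (Fstart − Fend). Fstart is the baseline before valinomycin, and Fend is the plateau after CCCP.
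3. Check that CCCP still produces a strong quench with C53 present. This shows that the vesicles retained a driving force and the dye can respond.
4. Fit the early, linear decline after valinomycin, using the same window throughout. Take the magnitude of the slope as the rate.
5. Subtract the rate of protein-free liposomes given the same compounds. Run that matched control if you lack it, because it also reveals effects on the dye or bilayer.
6. Calculate percent inhibition as 100 × (1 − corrected rate with diABZI and C53 / corrected rate with diABZI alone).
7. Repeat with independent reconstitutions and report the variation among them.

If the difference survives those checks, say that C53 inhibits STING-mediated proton flux in liposomes. You need no staggered additions to support that statement. Whether a particular cellular response depends on this flux is a separate experiment.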